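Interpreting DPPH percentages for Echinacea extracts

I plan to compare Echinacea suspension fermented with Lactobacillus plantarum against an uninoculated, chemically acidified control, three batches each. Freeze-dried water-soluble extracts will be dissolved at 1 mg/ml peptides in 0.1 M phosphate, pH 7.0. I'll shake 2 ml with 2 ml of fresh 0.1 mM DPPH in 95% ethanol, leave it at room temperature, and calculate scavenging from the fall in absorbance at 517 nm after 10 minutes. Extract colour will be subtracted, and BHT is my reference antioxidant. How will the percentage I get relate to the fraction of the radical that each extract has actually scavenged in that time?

Absorbance at 517 nm tracks the DPPH radical remaining, so once extract colour is subtracted, the percentage fall should approximate the fraction scavenged. Your mixture starts at 0.05 mM DPPH, giving an absorbance of roughly 0.5 in a 1 cm cell, comfortably within the linear range.

You would overestimate scavenging if the radical faded appreciably by itself during the incubation. However, DPPH is an unusually stable radical, and in fresh solution at room temperature substantial spontaneous fading takes hours to days. Over 10 minutes, a rough estimate is a percent or two at most. Both extracts also share the same reagent, buffer and timing, so that small loss could not create a difference between them.

You can therefore take the percentage as a good measure of the fraction scavenged in 10 minutes. Calculate it as 100 × (1 − A/A₀), where A is the colour-corrected reading and A₀ is that of DPPH mixed 1:1 with buffer. A result of 40% means that the extract has quenched about 40% of the radical.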